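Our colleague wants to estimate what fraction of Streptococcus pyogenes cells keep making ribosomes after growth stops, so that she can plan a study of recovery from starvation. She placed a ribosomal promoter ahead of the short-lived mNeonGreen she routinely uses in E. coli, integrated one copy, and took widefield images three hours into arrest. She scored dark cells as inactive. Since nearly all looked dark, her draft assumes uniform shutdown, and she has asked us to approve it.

The fraction cannot be estimated yet. Her construct carries the ASV ssrA degradation tag, which can leave even expressing S. pyogenes almost invisible. She should rebuild with the species' own tag ending in LDD. Although often considered stable, it loses about half its signal within three hours of blocked translation while keeping cells visible. Evidence is limited, so she should first confirm that growing cells clearly outshine a promoterless control. She should then compare arrested cells with and without a translation block, treating only brightness beyond the blocked distribution as evidence of continued expression.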